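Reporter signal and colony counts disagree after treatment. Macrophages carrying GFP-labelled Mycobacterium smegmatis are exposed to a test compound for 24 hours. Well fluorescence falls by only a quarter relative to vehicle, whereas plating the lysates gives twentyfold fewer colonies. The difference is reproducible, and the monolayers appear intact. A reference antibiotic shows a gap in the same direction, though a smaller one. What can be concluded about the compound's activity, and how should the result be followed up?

The compound appears active, reducing recoverable bacteria by 1.3 logs. GFP persists in dead or damaged bacteria, so fluorescence understates activity, as the reference antibiotic suggests. Killing is not yet established, because the vehicle population may have grown substantially.

1. Plate at 0, 24 and 48 hours. A fall below the starting count indicates killing.
2. Exclude carryover by spiking untreated bacteria into treated lysate. If recovery falls, wash before plating.
3. Read uninfected macrophages with compound, since its own fluorescence could explain the larger gap. Check their viability too.
4. Disperse lysates in 0.05% Tween 80 and recount plates after a week, since clumping and delayed recovery lower counts.

Keep colony counts as the primary endpoint. For faster screening, bacterial luciferase tracks viability better than GFP.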